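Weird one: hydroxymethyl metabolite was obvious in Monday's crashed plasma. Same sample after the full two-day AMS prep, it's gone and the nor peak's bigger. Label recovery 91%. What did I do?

You most likely let an N-hydroxymethyl metabolite fall apart. It is the intermediate in N-demethylation, and it loses formaldehyde to give the nor compound. On an amide or azole nitrogen it can survive a quick crash, but not necessarily two days of standing, drying and pH changes. The 91% recovery fits, because with the label elsewhere in the molecule, the counts just move between peaks.

Check whether nor gained roughly what hydroxymethyl lost, using radioactivity rather than MS areas, since their responses differ. Then crash a fresh aliquot and split it, running one part immediately, holding one for two days and taking one through the prep with a sample after each step. If the held portion converts, time in solution is enough. Otherwise, suspect any alkaline step first, then warm evaporation or strong acid. If the fresh crash has lost it too, blame plasma storage or thawing.

Should the amounts not balance, look for a retention shift or misplaced fraction boundary that merged the two peaks, and count the pellet and tubes if the missing 9% could cover the loss. Those explanations move to the top if your hydroxymethyl is on carbon, since that would not readily give nor.

Next time, reserve untouched aliquots, thaw on ice, crash with three volumes of cold acetonitrile, spin cold, dilute with aqueous mobile phase and fractionate the same day. Mildly acidic conditions, around pH 4 to 5, are a sensible starting point, but check them on your compound. If you must concentrate, use no heat and stop short of dryness. Once the fractions are collected, conversion no longer matters because the label is already in the right tube, so put any overnight pause there.

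If you cannot preserve it, report the hydroxymethyl metabolite as circulating but unquantified, and the processed nor value as a possible sum of both. A fresh crash can give a rough split by radioactivity, but firm numbers need a calibrated assay with stability controls. Bear in mind that even Monday's result may overstate nor.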